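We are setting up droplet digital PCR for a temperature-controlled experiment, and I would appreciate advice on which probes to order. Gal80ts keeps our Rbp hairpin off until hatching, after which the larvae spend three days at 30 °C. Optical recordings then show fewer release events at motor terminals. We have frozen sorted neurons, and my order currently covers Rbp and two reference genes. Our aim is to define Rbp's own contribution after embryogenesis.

Active-zone transcripts can fall together when one is silenced for days. Rbp knockdown can cut unc-13 mRNA roughly in half and deplete its protein nearly as effectively as unc-13 RNAi. Counting Rbp molecules precisely, even with off-target checks, therefore cannot show that you perturbed one gene.

1. Add probes for unc-13, cac and Rim as primary readouts, plus your reporter and any Dicer-2 transgene.

2. Give the identical temperature shift to matched larvae carrying a non-targeting hairpin and, if possible, to an unc-13 knockdown.

3. Divide each gene's copy concentration by the geometric mean of the stable reference concentrations. Calculate knockdown-to-control ratios with confidence intervals across independent collections, replicating enough to detect a one-third reduction.

4. Accept a partner as intact only if its interval rules out an important decline. Where it drops, measure its summed staining per Brp-labelled site.

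5. Report any joint depletion, and restore the partner to separate the contributions.

Evidence for this coupling is narrow and may not transfer to your induction schedule. The extra probes will tell you whether it does.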